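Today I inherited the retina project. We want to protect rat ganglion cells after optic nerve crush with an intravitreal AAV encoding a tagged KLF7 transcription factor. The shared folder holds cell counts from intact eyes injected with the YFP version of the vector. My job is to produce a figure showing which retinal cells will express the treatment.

These counts lack two things the treatment involves: the crush and KLF7. Either might change which cells take up the vector or keep expressing it, even with capsid and promoter held constant. Local injection may make the difference small, but I do not know that for retina. I need eyes given the KLF7 construct after crush, at our planned dose and timing, plus crushed and intact YFP controls. I will count tagged cells against retinal cell markers during the first week and at the endpoint. The figure will come from the injured KLF7 eyes.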